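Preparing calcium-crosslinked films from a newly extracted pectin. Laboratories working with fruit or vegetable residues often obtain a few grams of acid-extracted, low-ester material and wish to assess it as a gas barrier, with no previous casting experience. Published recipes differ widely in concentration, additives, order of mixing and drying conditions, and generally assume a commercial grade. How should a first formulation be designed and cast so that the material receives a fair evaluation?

Cast first and crosslink afterwards, because calcium added directly tends to form lumps. Dissolve 2% w/v pectin in deionised water at 60 °C, adding glycerol at 30% of pectin mass. Adjust to about pH 4.5 with dilute sodium hydroxide, since acid-extracted material may otherwise dissolve and crosslink poorly. Centrifuge out insolubles and bubbles.

Pour 20 mL per levelled 9 cm polystyrene dish and dry at 35 to 40 °C. Immerse for two minutes in 2% calcium chloride containing 5% glycerol to limit plasticiser loss, rinse briefly and redry with the edges restrained.

Condition for 48 hours at 50% relative humidity, measure thickness and test triplicates at fixed humidity alongside uncrosslinked and commercial low-ester controls. Each film takes 0.4 g, so practise on commercial pectin. If only the extract films poorly, wash it with 70% ethanol to remove sugars and salts.

If you later add calcium before casting, try equimolar calcium propionate or acetate, since chloride lowers the pH and leaves fewer ionised carboxyls to crosslink. The oxygen barrier does not always improve, so check against a chloride control.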